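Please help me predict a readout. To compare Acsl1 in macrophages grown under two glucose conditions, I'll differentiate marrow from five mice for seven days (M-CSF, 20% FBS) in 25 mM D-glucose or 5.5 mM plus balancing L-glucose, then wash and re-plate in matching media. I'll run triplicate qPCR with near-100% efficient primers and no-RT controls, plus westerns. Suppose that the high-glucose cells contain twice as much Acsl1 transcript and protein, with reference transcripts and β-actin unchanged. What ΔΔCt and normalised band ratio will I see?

I'll begin with the amplification. At near-100% efficiency, twice the template crosses threshold one cycle earlier, while the references stay put. Even at 95% efficiency, the shift is about 1.04 cycles.

Could anything run out? At a rough consumption of 1–3 µmol glucose per million cells per day, a dense culture could substantially deplete 5.5 mM medium between feeds, while 25 mM would stay plentiful. Seven days in different glucose could also alter differentiation. Either might contribute to why Acsl1 differs, but neither changes the measurement of a stipulated twofold difference with stable references. They would matter for claiming an acute, direct glucose response, which is a separate question.

On the blot, abundant β-actin is likely to saturate before Acsl1, hiding loading errors, so I would keep both within their linear ranges.

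I expect a ΔΔCt of about −1, calculated as high glucose minus the 5.5 mM control, giving a relative expression of 2. The Acsl1/β-actin band ratio should likewise be about 2 when the control is set to 1.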